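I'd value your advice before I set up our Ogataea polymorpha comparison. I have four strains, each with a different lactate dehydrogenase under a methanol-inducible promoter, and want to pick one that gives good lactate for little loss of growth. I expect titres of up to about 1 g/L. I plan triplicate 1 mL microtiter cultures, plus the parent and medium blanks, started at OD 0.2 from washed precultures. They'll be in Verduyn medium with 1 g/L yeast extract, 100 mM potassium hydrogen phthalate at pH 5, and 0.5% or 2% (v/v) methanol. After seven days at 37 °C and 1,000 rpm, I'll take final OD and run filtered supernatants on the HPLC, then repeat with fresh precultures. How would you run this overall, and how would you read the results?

You're making an acid, so I'd first ask whether better producers could grow worse just by lowering the pH. At 1 g/L, lactic acid is about 11 mM. Phthalate at 100 mM and pH 5 absorbs roughly 50 mM of acid per pH unit, so that costs around 0.2 units, which this acid-tolerant yeast will hardly notice. Ammonium uptake also releases acid, but that follows growth in every strain, including the parent. Lactate acidification won't drive your ranking.

I'd run it as planned, randomising well positions and using a breathable seal with humidification. Dilute samples into the linear range for OD, subtract the blanks, and run lactate standards made up in medium.

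For each methanol level separately, plot titre against final OD as a percentage of the parent's, with lactate per OD as a supporting figure. A reproducible OD deficit is the growth cost of that enzyme and its product. Pick the strain with the highest titre at near-parental OD in both runs, treating differences within replicate scatter as ties.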